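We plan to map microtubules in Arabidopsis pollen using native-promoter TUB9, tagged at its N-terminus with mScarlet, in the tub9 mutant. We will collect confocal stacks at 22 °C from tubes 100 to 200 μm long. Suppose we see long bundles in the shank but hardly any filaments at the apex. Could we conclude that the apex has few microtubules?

You would be inferring absence from a tagged subunit, which misleads wherever too little label assembles to show above the background. That may be why tubulin fusions can look diffuse in Arabidopsis grains that contain arrays, and grain imaging therefore calls for a LAT52-driven MAP4 microtubule-binding domain.

However, you are imaging only tubes, where N-terminally tagged TUB9 does label filaments. Experience varies among laboratories, so check that the shank bundles are crisp in your stacks. If they are, the marker is working in that very cell, and a nearly empty apex is the normal pattern. Keep your tubulin fusion and draw the conclusion.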